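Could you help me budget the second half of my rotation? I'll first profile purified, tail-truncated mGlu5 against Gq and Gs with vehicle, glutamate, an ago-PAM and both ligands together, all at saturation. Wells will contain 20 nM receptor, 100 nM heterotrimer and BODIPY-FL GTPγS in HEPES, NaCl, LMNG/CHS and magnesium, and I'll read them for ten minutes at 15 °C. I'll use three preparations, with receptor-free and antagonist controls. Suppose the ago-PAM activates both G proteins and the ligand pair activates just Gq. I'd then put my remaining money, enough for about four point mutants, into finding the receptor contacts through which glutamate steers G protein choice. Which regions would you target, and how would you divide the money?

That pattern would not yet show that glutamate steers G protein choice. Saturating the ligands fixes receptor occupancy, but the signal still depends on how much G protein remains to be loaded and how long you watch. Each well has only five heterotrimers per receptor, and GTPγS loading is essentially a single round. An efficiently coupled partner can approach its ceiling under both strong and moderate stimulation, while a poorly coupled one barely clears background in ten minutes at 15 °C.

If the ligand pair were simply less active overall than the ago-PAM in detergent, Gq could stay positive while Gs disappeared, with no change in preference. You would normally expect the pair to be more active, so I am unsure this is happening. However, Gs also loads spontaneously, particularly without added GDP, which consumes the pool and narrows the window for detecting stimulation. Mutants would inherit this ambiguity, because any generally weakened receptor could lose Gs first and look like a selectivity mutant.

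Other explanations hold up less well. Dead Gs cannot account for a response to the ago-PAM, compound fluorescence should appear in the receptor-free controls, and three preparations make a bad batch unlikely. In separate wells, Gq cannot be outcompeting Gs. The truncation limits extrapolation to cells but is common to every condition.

The detergent is also common to every condition, but does a shared ingredient necessarily affect every condition equally? Different ligands stabilize different receptor states, and a micelle may support some of them less well than a membrane does. The pair could therefore lose Gs coupling only in LMNG/CHS. Nothing here proves that, but even careful kinetics in the same buffer would leave you at risk of mapping an effect of solubilization.

I would put one mutant's worth of money into repeating the full ligand panel with wild-type receptor in lipid bicelles, beside a detergent sample from the same preparation. Follow both G proteins from mixing and use initial rates against each environment's own vehicle baseline, which also deals with the ceiling problem. Should lipid restore Gs activation by the pair, spend the remaining weeks characterizing that difference. Should the selective loss persist, buy two mutants in intracellular loop 2 and one in loop 3, the likeliest G protein contacts.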